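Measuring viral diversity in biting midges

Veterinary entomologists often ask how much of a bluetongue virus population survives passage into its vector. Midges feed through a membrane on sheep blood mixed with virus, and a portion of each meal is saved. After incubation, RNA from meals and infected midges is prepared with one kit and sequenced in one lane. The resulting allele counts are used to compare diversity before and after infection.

These counts arise from both real mutations and the chemical history of the RNA. Guanine that oxidizes in blood can be miscopied, appearing as G>U. Because the error becomes part of the cDNA, it can pass quality and strand filters. An affected meal may look several times more diverse than it is, despite the shared kit and lane.

Before accepting the baseline, compare all twelve substitution types across meal batches and midges. Match depth, retain rare calls and orient changes to the reference genome. For each type, count variants and calculate:

Rate(X>Y) = Y bases at consensus X sites / total depth at those sites.

Keep G>U and C>A separate, remembering that in this double-stranded virus, damage to the opposite strand would appear as C>A. A scattered, low-frequency excess confined to meals suggests damage. Replace such a baseline with an unaffected meal from the same stock, or with the stock itself. Comparable spectra need no correction.

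The evidence is limited to mosquito work, and oxidation is inferred, so inspect the midge experiment's spectra before changing anything.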